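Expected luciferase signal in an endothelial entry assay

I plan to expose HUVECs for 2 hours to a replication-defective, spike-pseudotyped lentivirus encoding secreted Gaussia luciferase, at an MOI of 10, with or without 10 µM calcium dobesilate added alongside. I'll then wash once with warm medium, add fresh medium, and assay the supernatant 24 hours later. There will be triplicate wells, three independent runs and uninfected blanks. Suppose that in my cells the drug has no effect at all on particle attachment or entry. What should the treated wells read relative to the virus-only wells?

With attachment and entry unchanged, the treated wells should read about the same as the virus-only wells.

The drug could upset that by acting on the readout. Dobesilate is a redox-active hydroquinone, and Gaussia makes light by oxidising coelenterazine. However, it starts at only 10 µM, and a wash followed by fresh medium should dilute it roughly a hundredfold or more, leaving too little to make interference likely. Two hours at that concentration is also unlikely to affect viability or the next day's secretion.

The other consideration is Gaussia protein made by the producer cells and carried in with the virus stock. One wash may leave enough to supply much of the signal, and uninfected blanks won't reveal it. That could mask a real inhibitor, but both sets of wells get the same inoculum and wash, so it cannot separate them in the case you describe.

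The straightforward expectation holds, and the treated wells should read about 100% of virus-only, within replicate scatter.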